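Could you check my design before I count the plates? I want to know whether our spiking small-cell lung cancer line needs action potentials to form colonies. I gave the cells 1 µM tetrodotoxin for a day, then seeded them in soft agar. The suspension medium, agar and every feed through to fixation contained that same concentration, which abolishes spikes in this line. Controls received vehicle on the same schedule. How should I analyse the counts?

A hasty verdict would wrongly discard these plates because the cells were treated before seeding. Pretreatment causes trouble when the blocker is then removed, since cells that have adapted to silence can overshoot and grow more. Yours stayed in tetrodotoxin until they were fixed, so they were never released.

Go ahead with the ordinary analysis. Count blind with one size threshold, divide colonies by cells seeded, and compare drug with vehicle across independent experiments. If the treated wells hold fewer colonies, read that as support for firing promoting colony formation.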